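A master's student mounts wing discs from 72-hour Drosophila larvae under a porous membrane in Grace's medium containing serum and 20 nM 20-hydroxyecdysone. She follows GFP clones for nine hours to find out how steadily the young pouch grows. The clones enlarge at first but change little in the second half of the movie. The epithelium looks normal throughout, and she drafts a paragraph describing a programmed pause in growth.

**Question 1. Why is her conclusion premature?**

Normal appearance does not show that a medium sustains growth, and hers was designed mainly for older discs. One candidate cause is extracellular adenosine, which can hold back fly cell division. Inside the larva, secreted deaminases remove it.

**Question 2. Should she try insulin, methoprene or something else first?**

She should first try adenosine deaminase at 8.3 ng/ml, made by adding 8.3 µl of a fresh 10 µg/ml dilution to 10 ml of medium. Sibling discs should receive enzyme or vehicle from dissection, with some left unimaged to check for light damage. She should count late mitoses and plot hourly volume growth as ln(V₂/V₁)/(t₂ − t₁). Methoprene reportedly does not help, and insulin can wait.

**Question 3. What would each outcome mean?**

Longer growth with the enzyme would show that her pause depended on the medium, though it would not prove adenosine responsible. No improvement would direct her to oxygen supply, compression and insulin signalling. Either is possible, because the evidence for the supplement is only qualitative.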